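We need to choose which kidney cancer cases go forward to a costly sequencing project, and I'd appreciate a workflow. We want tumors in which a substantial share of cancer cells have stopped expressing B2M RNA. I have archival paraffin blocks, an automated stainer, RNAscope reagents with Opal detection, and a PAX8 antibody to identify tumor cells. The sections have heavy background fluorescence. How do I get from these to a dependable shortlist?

Your shortlist depends on cells with no spots, so anything that erases or hides spots can select the wrong tumors. Photobleaching with alkaline peroxide reduces the background, but adding it to pretreatment, the convenient choice on a stainer, impairs RNA staining. The likely reason is degradation of the target before hybridization. You could end up paying to sequence an artifact.

Instead, **interrupt the run once AMP3 is finished, before any HRP reagent is dispensed**. The assembled trees withstand bleaching well enough to be counted, and the dyes, which a final bleach could destroy, are still to come.

1. Validate on expendable tissue, since this timing rests on a little qualitative experience and has not been shown to preserve every spot. Stain serial sections for POLR2A and dapB, with and without the treatment below, and image them identically. Require lower background, maintained POLR2A counts and essentially blank dapB. If counts decline, shorten the exposure without moving it earlier. Drop the treatment if spots are already distinct without it.
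2. Give the study sections their normal retrieval, protease and kit peroxide block, and run probe hybridization and AMP1–3 with the programmed washes.
3. Remove the slides and rinse them quickly in PBS.
4. Place them flat in a clear dish holding newly prepared 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, on a white lightbox, for 30 minutes.
5. Flush thoroughly with sterile deionized water and then wash buffer, so that no bleach reaches the HRP.
6. Resume with HRP reagent, fluorophore and HRP blocker for each channel. Finish with PAX8, counterstain and mounting.
7. For each case, divide the number of PAX8-positive tumor cells below a preset B2M spot threshold by the total number of PAX8-positive tumor cells.

Rank cases by that fraction, using only regions with good positive control staining. Neighboring stromal and immune cells should still show B2M. If they are also blank, treat the section as a technical failure.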